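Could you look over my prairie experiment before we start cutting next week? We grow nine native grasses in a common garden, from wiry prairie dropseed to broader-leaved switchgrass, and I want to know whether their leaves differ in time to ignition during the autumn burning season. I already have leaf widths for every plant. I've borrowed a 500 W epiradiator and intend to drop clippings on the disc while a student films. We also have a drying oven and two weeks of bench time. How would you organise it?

Make one change before you schedule anything: hold the clippings off the disc. At that power, fine grass can burst into flame on contact, giving you nine means close to zero however many runs you film.

Start by building a platform of 2-mm wire mesh about 1 cm above the surface. With nothing on it, a thermocouple there should read 370–400 °C in a steady vertical airflow of 0.1 m/s. You can then expect ignition after something like one to four seconds.

Standardise the load at 0.2 g of 2-cm lengths. Tiny loads sometimes fail to catch, and big ones bring heap height into play.

Spend your first day on a pilot, because this recipe has had little independent checking. Use your driest dropseed and your greenest, thickest switchgrass. If the dropseed lights straight away, widen the gap until its delay covers many frames and comfortably outlasts placement. If the switchgrass only smoulders, narrow the gap. Once both work, leave the geometry alone, and use the variation among pilot plants to set your sample size.

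For the main runs, divide each plant's harvest in two. Seal one part and burn it within 48 hours. Weigh the other, give it at least 48 hours at 70 °C, then reweigh and test it. Calculate moisture as (fresh mass − dry mass)/dry mass, and subtract the dry delay from the fresh delay to find its effect. Very moist leaves can take several times longer than dried ones.

Have your student record at 25 frames per second, so each frame between placement and first flame adds 0.04 s. Plot all the delays to confirm that they don't crowd the shortest time you can resolve.

When writing up, avoid ordering species whose differences are uncertain. Compare with literature values only where sample position, temperature and ignition source agree, as a pilot flame may shorten delays. Claims about how standing plants burn will need whole-plant tests.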